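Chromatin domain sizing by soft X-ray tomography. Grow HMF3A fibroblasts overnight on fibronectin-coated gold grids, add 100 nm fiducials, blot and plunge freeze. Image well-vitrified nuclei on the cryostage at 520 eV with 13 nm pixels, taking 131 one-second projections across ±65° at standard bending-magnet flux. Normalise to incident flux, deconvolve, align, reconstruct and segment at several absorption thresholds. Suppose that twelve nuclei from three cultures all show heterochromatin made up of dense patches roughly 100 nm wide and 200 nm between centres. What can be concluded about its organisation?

If the patches proved false despite good ice, good alignment and agreement among twelve nuclei, the cause would have to be something shared by every dataset. Radiation exposure is the obvious candidate, since each nucleus receives a similar dose and the gold fiducials could remain well aligned while the chromatin changed. A series like this deposits very roughly 100 million to a billion grays, enough to destroy molecular detail. Creating the observed pattern, however, would require substantial mass to move over about 100 nm. Vitrified material at cryogenic temperature largely holds its damaged fragments in place, and generally preserves structure on this scale at ordinary tomographic doses. Gross damage would also tend to produce bubbling or distortion beyond the heterochromatin. Dose is therefore an unlikely explanation, and comparing matching projections before and after the series would expose any large change.

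The other shared step is processing. Deconvolution can amplify noise into granules, and changing the threshold would not necessarily remove them. Such texture would usually lie near the resolution limit and appear in other regions as well. Here the patches span about eight pixels and their spacing about fifteen, comfortably above a likely lateral resolution of roughly 40 to 60 nm. Blur could shift the measured width by tens of nanometres but is unlikely to invent the spacing. The missing wedge does elongate features along the beam, so dimensions are best taken in the specimen plane.

The supported conclusion is that heterochromatin in these fibroblasts is natively nonuniform, comprising dense domains roughly 100 nm across and 200 nm apart, separated by less absorbing material. The spacing is firmer than the threshold-dependent width. Because absorption at 520 eV mainly reports carbon and nitrogen, these are domains of concentrated protein and nucleic acid together. Their nucleosome arrangement, lifetime and mechanism of formation remain undetermined.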